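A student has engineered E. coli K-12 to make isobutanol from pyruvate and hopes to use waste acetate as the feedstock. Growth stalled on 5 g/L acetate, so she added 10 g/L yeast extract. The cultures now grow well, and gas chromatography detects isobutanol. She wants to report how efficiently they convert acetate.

**Does the isobutanol demonstrate conversion?**

No. The extract could supply nearly all of it.

**Would an acetate-free control solve this?**

It would measure the background, but subtraction cannot make cells convert acetate. That calls for a different medium.

**What should she try next?**

She should use mineral medium with acetate, vitamins and one 0.9 g/L dose of aspartate, preferably with ldhA and adhE deleted, even aerobically. Net yield is (product with acetate − product without) / acetate consumed. This recipe comes from diol production in E. coli W, so she must retest it across aspartate doses, including zero.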